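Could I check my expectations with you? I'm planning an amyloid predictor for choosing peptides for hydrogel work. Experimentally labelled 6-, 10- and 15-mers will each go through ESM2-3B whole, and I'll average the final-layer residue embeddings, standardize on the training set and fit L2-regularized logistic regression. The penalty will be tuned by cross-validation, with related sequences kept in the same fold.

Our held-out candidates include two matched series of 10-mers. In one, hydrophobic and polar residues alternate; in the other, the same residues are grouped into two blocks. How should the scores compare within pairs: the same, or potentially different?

ESM2 builds each residue's embedding through layers of attention that use relative position, so the final vector for a valine depends on what surrounds it and where. A valine between two lysines is represented differently from one inside a hydrophobic run.

Could averaging throw that away? An average ignores the order of the vectors going into it, so if each amino acid had one fixed vector, you would be left with composition and every pair would tie. But your peptides go through the model whole, and order has already shaped the vectors before you pool them. The alternating and blocked versions will have different means. Standardization preserves that difference, and the regression would give a tie only if its weighted contributions happened to cancel.

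So expect the scores to differ within pairs, despite identical composition. How much they differ, and which version ranks higher, will depend on the weights learned from your labelled peptides. Your pipeline can respond to patterning as it stands, and the matched series are a good way to see what it has learned.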